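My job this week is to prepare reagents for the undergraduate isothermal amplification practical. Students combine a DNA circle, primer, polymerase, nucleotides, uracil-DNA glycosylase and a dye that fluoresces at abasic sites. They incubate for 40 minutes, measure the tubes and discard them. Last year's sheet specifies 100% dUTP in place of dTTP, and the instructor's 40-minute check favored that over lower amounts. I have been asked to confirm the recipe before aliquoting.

Would less dUTP be brighter? That becomes likely when this reaction runs for hours, since high fractions lead for only around 100 minutes and fractions below about 2% can eventually pass them. These tubes are measured and thrown away at 40 minutes, well inside the period when plentiful uracil helps by supplying sites quickly. The instructor also checked at the very time the students will read, so that ranking applies directly. I will keep 100% dUTP and aliquot the mix as written.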